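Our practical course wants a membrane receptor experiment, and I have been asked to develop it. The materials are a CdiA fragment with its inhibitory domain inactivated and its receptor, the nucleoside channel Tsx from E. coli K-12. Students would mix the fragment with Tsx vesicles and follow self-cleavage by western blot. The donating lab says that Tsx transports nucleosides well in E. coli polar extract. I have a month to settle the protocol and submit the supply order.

What does the transport result tell me? It shows that Tsx works as a channel in extract, but says little about whether CdiA can enter that bilayer. The BamA-binding fragment is my warning. BamA folds barrels in extract, yet CdiA does not detectably cleave there. It needs saturated PC with chains of 10 to 14 carbons and does best in DMPC.

DMPC therefore goes first on my order. I would have worried about receptor-free cleavage in so thin a membrane, but for that fragment it stays near a tenth, far below the level with receptor.

I cannot assume that Tsx will share the ranking, and the idea that DMPC works by matching outer membrane thickness is unproven. After trying DMPC, I will test C12 and C16 PC, an unsaturated PC and another headgroup, all with and without Tsx. My starting conditions will be 600 lipids per receptor, 2.5 µM receptor, 1 µM fragment and four hours at a constant 25 °C. I will quantify cleaved/(cleaved + uncleaved) using an N-terminal tag and choose the lipid with the clearest receptor-dependent increase.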